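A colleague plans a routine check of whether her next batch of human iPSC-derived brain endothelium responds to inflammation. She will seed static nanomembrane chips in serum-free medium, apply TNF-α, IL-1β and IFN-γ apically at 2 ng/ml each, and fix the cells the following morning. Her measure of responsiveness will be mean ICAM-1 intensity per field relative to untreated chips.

I would change the dose, because her field averages may include empty membrane. These cultures lose cells at 50 to 100 pg/ml each, and most barriers give way at 25. At 10, ICAM-1 rises modestly and some layers already leak. Only one line is known to follow this pattern, so she should compare 0, 1, 10, 25, 50 and 100 pg/ml with her 2 ng/ml. Before fixing, she should inspect coverage, record ruined chips and measure lucifer yellow permeability. I recommend 10 pg/ml for the routine check, reduced if it causes cell loss or unwanted leak.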